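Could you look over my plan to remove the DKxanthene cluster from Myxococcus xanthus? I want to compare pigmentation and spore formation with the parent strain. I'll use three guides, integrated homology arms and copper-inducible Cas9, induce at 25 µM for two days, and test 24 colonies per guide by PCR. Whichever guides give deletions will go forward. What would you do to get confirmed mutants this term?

Inducing gently and dropping unproductive guides is standard, but it can throw away usable ones. Some guides that fail this way give deletions after a short pulse far above the growth-stopping dose. That is known only from a couple of guides and scant deletion colonies at myxovirescin, so treat it as something to test at DKxanthene.

Run your mild induction, since a good guide gives about one deletion in ten colonies. For any guide that gives none, split a copper-free preculture three ways. Leave one part uninduced, give one 25 µM copper for 48 hours, and give the third 200 µM for about 4 hours. Plate without copper and count viable cells. Pour spare plates, as the pulse's toll on survival is unknown.

Screen about 300 colonies per treatment. A rescued guide gives roughly 1–2% deletions, which 24 colonies would usually miss. Confirm by PCR even when a colony looks pale, and repeat the comparison.

If survivors are scarce, shorten or weaken the pulse. With enough survivors, adopt it if deletions increase, and change the guide if none appear.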